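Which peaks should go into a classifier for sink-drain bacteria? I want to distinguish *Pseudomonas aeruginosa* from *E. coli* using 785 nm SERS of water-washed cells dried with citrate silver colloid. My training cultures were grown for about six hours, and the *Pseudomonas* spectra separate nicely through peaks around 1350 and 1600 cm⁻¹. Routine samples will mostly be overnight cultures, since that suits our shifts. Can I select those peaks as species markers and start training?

First identify those peaks by comparing the whole pattern with pyocyanin and nucleobase standards on your colloid. They may be pyocyanin, which would make them unreliable species markers.

Washed cells need not give a purine spectrum. Drying apparently releases what they held at harvest, including pigment that is normally secreted. That signal can dominate in late exponential phase and be insignificant overnight, even when the broth is blue-green. Your classifier could therefore learn a growth stage and miss routine *Pseudomonas* samples.

Before training, start cultures at optical density 0.15 and sample at roughly 3, 6 and 24 hours. Adjust each harvest to 0.3 and confirm by plating, since cell density can change the pattern in ways normalisation cannot repair. Record triplicates on three days, with medium and filtered final wash controls.

Choose a harvest time that gives reproducible features and use it for both training and routine samples. Evidence for the timing is limited, and some isolates give nucleobase bands instead, so test several and validate on isolates excluded from training.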